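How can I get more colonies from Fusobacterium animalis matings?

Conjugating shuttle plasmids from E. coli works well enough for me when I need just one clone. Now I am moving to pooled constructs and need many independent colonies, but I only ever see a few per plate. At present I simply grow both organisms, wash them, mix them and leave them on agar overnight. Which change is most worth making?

Try giving the recipient alone 15 minutes in 12% (vol/vol) ethanol, then rinse it out before adding E. coli. People often reach for a 42°C heat shock, but that appears to do little here, whereas ethanol can roughly quadruple efficiency. This hasn't been established across strains, so run untreated controls and compare survival and total colonies.

You will still need lots of cells, because baseline transfer is just 10^-8 to 10^-7 per recipient. For a 95% chance of recovering all k equally abundant constructs, use at least k × ln(20k) divided by your efficiency.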